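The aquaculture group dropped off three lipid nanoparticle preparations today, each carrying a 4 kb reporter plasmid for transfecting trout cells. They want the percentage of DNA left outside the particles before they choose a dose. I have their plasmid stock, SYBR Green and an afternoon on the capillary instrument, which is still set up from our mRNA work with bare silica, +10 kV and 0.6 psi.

I can't keep those settings, because the cargo is now DNA. Free mRNA separates under positive voltage with pressure, whereas plasmid arrives together with the stained particles. All three preparations could look perfectly loaded whatever they contain.

The essential change is to suppress electroosmotic flow and reverse the polarity. I'll rinse for a minute with dynamic neutral coating, fill with 25 mM Tris at pH 8.0 containing 1:10,000 dye, and run stained samples at −10 kV with 0.6 psi forward pressure. Unpackaged DNA should then lead by a wide margin, and a spike of their stock should enlarge that first peak.

For totals, I'll treat aliquots with propanol for ten minutes before staining, picking a level within 10–50% where release plateaus. Each treatment gets matrix-matched standards, since shielded DNA fluoresces weakly and area shares would exaggerate the free fraction. After dilution correction, percent free is 100 × free concentration / total concentration.

The evidence is thin beyond plasmids of about 3 kb, so I'll check recovery and linearity with theirs.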